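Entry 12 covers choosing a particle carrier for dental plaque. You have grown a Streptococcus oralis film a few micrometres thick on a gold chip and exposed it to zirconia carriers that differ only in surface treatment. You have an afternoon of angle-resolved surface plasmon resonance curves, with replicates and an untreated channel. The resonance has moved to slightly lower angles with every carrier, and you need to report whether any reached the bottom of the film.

Check the dip's depth before rejecting any carrier. A loosening film can pull the angle down for hours, masking arrivals, while scattering near the gold makes the dip shallower. Fit the minimum reflectivity of each unrescaled curve, subtract its value at injection, and remove the untreated channel's change. Favour carriers with fast, large, lasting increases beyond replicate scatter. Do not substitute waveguide tracking, since that faint feature may disappear during exposure. This readout has little validation across materials, so use confocal imaging to distinguish carrier entry from film restructuring.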